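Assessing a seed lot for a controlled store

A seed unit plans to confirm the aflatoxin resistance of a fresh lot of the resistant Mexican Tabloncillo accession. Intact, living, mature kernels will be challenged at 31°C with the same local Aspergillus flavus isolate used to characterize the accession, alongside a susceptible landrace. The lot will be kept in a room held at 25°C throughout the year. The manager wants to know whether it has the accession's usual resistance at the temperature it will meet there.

A kernel assay should be read with the grain's destination in mind. For a hot destination, a result at 31°C can mislead. With this isolate, the accession accumulates as much aflatoxin as a susceptible landrace at a constant 35°C, despite sparse sporulation. Material intended for such conditions needs toxin measurements at both temperatures.

This lot, however, will stay at 25°C. The accession's intact living kernels keep toxin low at both 25°C and 31°C, so the standard assay suits the question, and a hotter set would not alter the decision.

Raise samples of the lot and the susceptible landrace to 25% moisture, and apply about 350,000 spores per gram. Hold three 10 g flasks of each at 31°C for five days, then determine aflatoxin B1. High toxin in the landrace confirms that the challenge was effective.

If the Tabloncillo samples are low by comparison, accept the lot as showing its expected resistance, and store it dry in the ordinary way.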